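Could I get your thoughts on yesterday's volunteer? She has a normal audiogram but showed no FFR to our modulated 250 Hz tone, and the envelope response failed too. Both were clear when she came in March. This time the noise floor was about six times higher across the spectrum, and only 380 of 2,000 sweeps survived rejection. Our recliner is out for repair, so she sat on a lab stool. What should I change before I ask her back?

Change the seating first. Sitting on a stool keeps the neck and back muscles working, and that activity very probably buried both responses. Keeping only 380 of 2,000 sweeps would by itself raise the noise amplitude about 2.3 times, so a sixfold rise suggests that even the accepted sweeps were noisy. With clear responses in March and a normal audiogram, this session gives you no reason to suspect her hearing.

Wait for the recliner, or have her lie on an examination couch, camp bed or mat with pillows under her head and knees. Dim the lights, keep her warm, and give her five to ten minutes to settle with her eyes closed and jaw loose. Keep the stimulus, montage and rejection threshold as they were in March, since loosening rejection would just let the muscle activity in. Record until you have about as many accepted sweeps as you did then.

The other candidate is poor electrode contact, particularly at the reference or ground, which usually brings strong mains peaks too. Look at yesterday's raw trace and impedances if you saved them. Bursts of fast activity suggest muscle, whereas hum, drift or sudden jumps suggest an electrode or lead. Aim for impedances below 5 kilohms and within about 2 of each other, and replace any doubtful lead.

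Before booking her, record a few minutes from a colleague on the stool and then lying down, using the same electrodes. If the noise drops, you have your explanation. If it stays high, swap the leads and switch off nearby equipment one item at a time.

When she returns, check the first 200 sweeps and stop to resettle her if more than 10 to 20 percent are rejected. Should the responses still be missing with the noise back at March levels, check the earphone output, ear tip and triggers, then repeat her audiogram with tympanometry.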